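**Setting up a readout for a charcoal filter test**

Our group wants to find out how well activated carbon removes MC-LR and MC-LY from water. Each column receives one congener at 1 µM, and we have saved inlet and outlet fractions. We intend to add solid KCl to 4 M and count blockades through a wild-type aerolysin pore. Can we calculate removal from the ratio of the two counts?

**Accepted answer:** Dilute before comparing. Efficient capture and slow release mean your inlet will overload aerolysin, creating double-level blockades that often jam it. The depressed inlet count would understate removal.

Using buffered 4 M KCl, dilute MC-LR inlets twentyfold to about 50 nM, and MC-LY inlets at least fortyfold to 25 nM or below. Treat outlets likewise initially. Measure at 160 mV to keep MC-LY from lingering.

These targets are only lightly tested, so dilute further if the pore still jams. Convert frequencies using matching calibrations for each congener, correct for dilution, and then calculate removal.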